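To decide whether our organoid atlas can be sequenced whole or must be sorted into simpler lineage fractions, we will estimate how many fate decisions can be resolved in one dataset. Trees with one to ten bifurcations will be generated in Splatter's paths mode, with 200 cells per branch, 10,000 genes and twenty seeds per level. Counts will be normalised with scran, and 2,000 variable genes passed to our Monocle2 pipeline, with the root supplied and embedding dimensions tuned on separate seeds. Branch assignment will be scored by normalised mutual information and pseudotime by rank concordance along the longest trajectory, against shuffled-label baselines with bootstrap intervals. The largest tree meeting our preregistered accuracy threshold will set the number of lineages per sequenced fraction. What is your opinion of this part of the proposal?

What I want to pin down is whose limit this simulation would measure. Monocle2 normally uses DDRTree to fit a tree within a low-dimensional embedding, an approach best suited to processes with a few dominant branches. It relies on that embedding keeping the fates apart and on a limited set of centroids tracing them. But does the simulator keep the fates apart in the first place? If unrelated branches nearly touch, Monocle2 may connect them and be penalised for geometry the organoids need not share. I could not predict from the design how often this happens. It has been found experimentally with Splatter's paths mode that branches fold back near earlier segments, increasingly so as bifurcations accumulate, and that Monocle2's ordering suffers considerably. Trees beyond roughly four bifurcations may be unusable, although that figure rests on limited evidence. The proposal thus risks sorting tissue to cure a simulation artefact.

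I would make two changes. First, screen the trees before scoring. Colour each embedding by true branch, calculate the fraction of nearest-neighbour edges joining branches with no shared branchpoint, and repeat in normalised expression to see whether the embedding created the overlap. Plot that fraction against bifurcation count and keep only levels where it is small. Second, repeat all ten levels in PROSSTT, with 200 cells per branch, twenty seeds and the same screen. Only failure on well-separated trees should count toward sorting.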